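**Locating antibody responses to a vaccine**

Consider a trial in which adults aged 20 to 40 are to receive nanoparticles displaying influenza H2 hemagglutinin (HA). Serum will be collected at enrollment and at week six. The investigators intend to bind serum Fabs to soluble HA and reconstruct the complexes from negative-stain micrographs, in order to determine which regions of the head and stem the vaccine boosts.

Such a trial needs two mapping antigens. After H2 vaccination, Fabs can become visible at a site on H1, a subtype nearly every adult has met, without being detected there on H2. The observation is confined to one epitope in one individual, but mapping on both is the appropriate default.

For each time point, begin with 500 μg of papain-digested IgG and 10 μg of HA, keeping H1 and H2 in separate tubes. Incubate for 16–20 hours at room temperature and purify by size exclusion. Apply to grids at about 20 μg/mL, stain with 2% uranyl formate, and classify 100,000–400,000 particles in 2D and 3D. Compare enrollment with week six within each antigen.

Sites found on H2 are valid, and H1 can add to them without guaranteeing completeness. A new site seen only on H1 counts as boosted once the paired sera show a rise in a quantitative competition assay on H1. The trial should therefore budget four complexes per participant and list sites missing from H2 as undetected rather than unboosted.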